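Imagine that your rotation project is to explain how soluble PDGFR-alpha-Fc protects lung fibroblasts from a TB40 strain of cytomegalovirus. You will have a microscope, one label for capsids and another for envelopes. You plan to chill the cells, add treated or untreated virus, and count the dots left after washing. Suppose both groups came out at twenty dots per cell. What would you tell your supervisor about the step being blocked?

Each dot is a particle that landed and stayed under the conditions you chose. Yours stayed on ice. At 37°C, this decoy leaves fibroblasts holding about half as many. Its apparent lack of effect in the cold rests on thin, unmatched evidence, and one possible explanation is that ice shows only tethering to heparan sulfate. So your twenty dots cannot clear attachment.

Instead, pretreat one stock for two hours with decoy or control. Give cells equal doses for 20 minutes warm, 20 minutes cold or 90 minutes cold. Fix one set straight away, and another after 100 warm minutes in medium with the same treatment. Count everything, then ask separately what fraction of capsids has lost its envelope. That is your penetration score.

Now, what do you tell your supervisor? If particles go missing only after the chase, say they detach or are degraded. If only the short cold exposure reveals what the long one hides, shorten that assay. If they are missing immediately, and only in the warm, say the decoy impairs attachment.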